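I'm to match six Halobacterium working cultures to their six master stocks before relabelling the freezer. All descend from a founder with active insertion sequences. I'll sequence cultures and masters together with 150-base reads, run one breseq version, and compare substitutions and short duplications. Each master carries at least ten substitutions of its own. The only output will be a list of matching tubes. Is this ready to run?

Close relatives can be hard to distinguish, but ten private substitutions apiece are plenty.

I do notice that I'll be using small calls from short reads where long repeats can move. Those calls can understate what happened, probably because reads within a new repeat align to older copies. A breseq entry of "(8 bp)1→2" might really be a whole insertion sequence between two target copies, and some of mine may well be.

To mislead me, though, that would have to feed into a claim about mutation type, size or effect. I'm asking only which tubes share a genotype. An inherited allele marks the same lineage whether it adds eight bases or a thousand, and the substitutions identify each master independently.

The plan is ready. I'll sequence the twelve samples, compare their calls as reported, and label each culture with the master whose markers it carries.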